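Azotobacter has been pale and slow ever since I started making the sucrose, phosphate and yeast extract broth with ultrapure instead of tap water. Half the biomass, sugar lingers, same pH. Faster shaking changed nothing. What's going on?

Your tap water was probably supplying minerals that the recipe leaves out. Iron is my first suspect, followed by magnesium and calcium, then molybdenum. Azotobacter needs plenty of iron for respiration and nitrogenase, and molybdenum to fix nitrogen efficiently once the yeast extract's nitrogen is used up. Leftover sugar, unchanged pH and no response to shaking all fit a mineral shortage.

Keep the ultrapure water and add, per litre, 0.2 g magnesium sulfate heptahydrate, 50 mg calcium chloride dihydrate, 10 mg ferrous sulfate heptahydrate and 1 mg sodium molybdate dihydrate. Autoclave the magnesium and calcium as separate stocks and add them after cooling, so they don't precipitate with the phosphate. Make the iron fresh, with an equal weight of citric acid to keep it dissolved, and filter sterilise it.

To confirm the cause, run flasks with tap water, plain ultrapure water and ultrapure with all four salts. If you want to know which mineral matters, add four more, each missing one salt. Inoculate them all from the pale culture, since healthy cells carry reserves that can hide a deficiency, and compare biomass at your usual harvest time.

If tap water still beats the supplemented broth, add a standard trace element mix containing manganese, zinc, copper and cobalt, usually at 1 mL per litre. If even the tap water flask stays poor after a second passage, restart from your stock culture and check whether the yeast extract lot changed. Should you need cells this week, simply go back to tap water while you test.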